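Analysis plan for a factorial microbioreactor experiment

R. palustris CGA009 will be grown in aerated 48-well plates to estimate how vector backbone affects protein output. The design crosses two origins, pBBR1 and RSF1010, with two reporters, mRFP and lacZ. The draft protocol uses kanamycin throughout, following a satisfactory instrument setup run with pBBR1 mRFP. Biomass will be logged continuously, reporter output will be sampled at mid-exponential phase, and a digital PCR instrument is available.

We will amend the default selection to gentamicin at 300 µg/mL. Using one antibiotic throughout does not guarantee equal plasmid retention. The setup construct happens to be one that kanamycin maintains well, whereas changing either factor can push it below one copy per chromosome. We could then mistake a failure of selection for an intrinsic backbone effect.

Wild-type wells containing each antibiotic will establish the time to growth arrest in this instrument. Their contents will be spread on nonselective agar and inspected for ten days. Prompt arrest without recovery is the desired outcome.

All four constructs will be qualified separately, since support for gentamicin comes from few replicates and does not cover every pairing. We will digest mid-exponential total DNA outside the amplicons, dilute it into the digital PCR counting range, and calculate:

Plasmids per chromosome = marker concentration / dxs concentration, with both corrected for dilution.

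Any value under one will trigger a redesign before the main run, with marker choice revisited ahead of dose. Backbone effects will then be estimated within each reporter and presented beside the copy numbers.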